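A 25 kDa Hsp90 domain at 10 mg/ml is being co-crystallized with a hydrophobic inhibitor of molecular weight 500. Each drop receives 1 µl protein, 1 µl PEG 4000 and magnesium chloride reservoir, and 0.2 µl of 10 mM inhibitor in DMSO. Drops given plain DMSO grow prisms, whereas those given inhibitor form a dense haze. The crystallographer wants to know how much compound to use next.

The usual response is to dilute the inhibitor until the haze disappears, but this can sacrifice occupancy. Each starting concentration is the stock concentration times the volume added, divided by the total volume. Protein is thus 0.4 mM × 1/2.2 = 0.18 mM, and inhibitor is 10 mM × 0.2/2.2 = 0.91 mM. A tenfold cut could fill at most half the sites.

By the same formula, DMSO ends up at just 9%, often too little to dissolve that much hydrophobic compound. A transparent stock can therefore yield a drop too full of precipitate to crystallize.

Since the dose is needed, the variable to change is the solvent. Take up each milligram of dry inhibitor in 200 µl of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Deliver 0.2 µl of this 10 mM stock as before. Its surfactant probably shelters the compound in micelles.

These proportions are only a lightly tested starting point. Compare them with DMSO, including no-protein and no-ligand controls for both, and verify binding in an omit map.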